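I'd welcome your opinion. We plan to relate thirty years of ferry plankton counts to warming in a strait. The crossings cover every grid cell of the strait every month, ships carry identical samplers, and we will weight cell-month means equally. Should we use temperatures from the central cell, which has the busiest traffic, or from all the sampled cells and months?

Vessels of opportunity can favour different waters in different decades, which lets geography leak into a time trend. That probably explains why plankton recorder locations fail to warm in the warming sub-Arctic Atlantic, despite latitude and month adjustment. With partial coverage, one fits the same model to sampled cells and the full grid to expose such a mismatch.

But some waters must be omitted or change weight for this to happen. Yours are all present and equally weighted throughout, so the sampled dataset already is the full grid.

Take your second option, since one cell need not represent the strait. Fit temperature to month, centred latitude and year, and use the year slope as the regional trend for your plankton analysis.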